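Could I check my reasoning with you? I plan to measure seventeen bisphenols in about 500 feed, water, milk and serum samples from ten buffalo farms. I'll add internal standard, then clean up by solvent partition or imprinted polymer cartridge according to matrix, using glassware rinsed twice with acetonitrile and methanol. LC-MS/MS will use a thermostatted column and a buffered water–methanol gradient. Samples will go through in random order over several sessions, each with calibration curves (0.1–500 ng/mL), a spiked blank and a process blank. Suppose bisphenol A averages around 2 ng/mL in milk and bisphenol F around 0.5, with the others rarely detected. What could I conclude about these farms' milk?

The detector responds to ions with a chosen precursor and fragment mass at a particular retention time, measured relative to the internal standard. It cannot tell bisphenol that was in the milk from bisphenol introduced afterwards. If the milk contained none, background from solvents, cartridges or tubing would give similar peaks in samples and process blanks. To explain the bisphenol A result, that background would have to be about twenty times the lowest calibrator, assuming no large concentration factor, and would be obvious. Collection containers lie outside that check, so they should be rinsed glass or be tested with a container blank.

Milk components could also imitate or suppress the signal. Imitation is unlikely when retention time and qualifier ion ratios match the standards, and an internal standard added before clean-up largely corrects losses and suppression. Bisphenol F deserves the closer look because it ionises modestly and sits only fivefold above the lowest calibrator. Conjugated bisphenols have different masses and, without hydrolysis, go uncounted, so the results describe the free compounds.

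Changes in reagent batch, analyst or room temperature could shift recovery between sessions. However, the column is thermostatted, each session has its own calibration and blanks, and random order spreads any remaining drift across farms. A residual variation of roughly 10 to 20 percent would neither create these detections nor erase a fourfold difference.

With low blanks and acceptable recoveries, the reasonable conclusion is that these farms' milk, as sampled, contains about 2 ng/mL free bisphenol A and 0.5 ng/mL free bisphenol F, with the other fifteen usually below their detection limits. Totals including conjugates could be higher. The milk averages alone do not identify the source or establish a health risk, although the feed, water and serum results can help distinguish dietary intake from contact with milking equipment.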